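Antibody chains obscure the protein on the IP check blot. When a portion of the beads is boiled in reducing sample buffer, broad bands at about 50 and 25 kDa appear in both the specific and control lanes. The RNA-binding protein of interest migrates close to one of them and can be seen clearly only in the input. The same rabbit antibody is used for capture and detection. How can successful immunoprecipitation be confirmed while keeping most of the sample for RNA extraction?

Switch to a conformation-specific secondary, such as TrueBlot or VeriBlot. These preferentially recognise the native detection antibody over the denatured heavy and light chains on the blot. Reduce and boil the sample thoroughly, or chain signal can persist.

For a protein near 50 kDa, a light-chain-specific anti-rabbit secondary also works well, while an Fc-specific one suits a protein near 25 kDa. If interference remains, use a directly HRP-labelled primary, or one from another species with a cross-adsorbed secondary.

Take 5 to 10% of the resuspended beads during the last wash and keep the rest for RNA. Run this beside input, the IgG IP and an antibody-only lane to reveal residual chain signal. Depletion from the unbound fraction, compared with equivalent input, gives supporting evidence without using any beads.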